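To discover which genes a protein controls, biologists can stop its manufacture and see what falls silent. With β-catenin in sea urchin embryos, stopping shortly after fertilization can already be too late: the little that has been made turns on the skeleton's genes. Any response so cheaply triggered can look untouched after most of its supply is cut.

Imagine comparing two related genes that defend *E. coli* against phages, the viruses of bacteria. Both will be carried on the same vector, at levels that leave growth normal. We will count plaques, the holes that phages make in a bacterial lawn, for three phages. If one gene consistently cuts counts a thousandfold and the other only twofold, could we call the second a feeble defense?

That judgment assumes that the response shrinks in step with its supply, whereas an undemanding response barely notices a shortage. Phage offspring supply a growing plaque much as β-catenin supplies the genetic switch, and a reduced brood is probably still enough. The second gene could be suppressing reproduction substantially and getting little credit.

Plaque assays can understate defense, however repeatable they are. Measuring multiplication in liquid can show stronger and more reproducible protection, although that evidence comes from a single gene family. Before ranking, test both genes and an empty-vector control against all three phages, adding one phage per hundred to thousand actively growing cells. Sample after about three hours, when control phage have multiplied at least a hundredfold and are still increasing. Remove the bacteria, count the phage on an undefended strain, and report yields from at least three independent cultures beside the original plate results.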